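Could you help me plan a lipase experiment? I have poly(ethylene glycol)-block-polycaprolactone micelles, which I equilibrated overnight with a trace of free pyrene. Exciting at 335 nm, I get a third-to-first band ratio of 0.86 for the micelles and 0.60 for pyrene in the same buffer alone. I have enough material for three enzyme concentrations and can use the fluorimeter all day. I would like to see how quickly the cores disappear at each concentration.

Follow the fall in I_III/I_I in the usual way. A rise on degradation is a concern when pyrene is attached to the ends of polar poly(ester amide) chains and already reads like water in the intact particle. Your pyrene is free, and the gap between 0.86 and 0.60 shows that it occupies a less polar core. Losing that core should move the ratio towards the buffer value.

Record each intact baseline, add lipase, and scan every few minutes at constant temperature, spacing the readings out as the change slows. Divide the intensity near 384 nm by that near 373 nm. Run micelles without lipase to detect drift, and pyrene with lipase alone at each concentration to account for protein binding.

Plot the ratio against time and compare how long each sample takes to fall halfway from its baseline to its matching micelle-free control. Report this as an apparent half-time for loss of the hydrophobic environment, since the ratio is not linear in polymer mass. Parallel light scattering will confirm that the micelles are disappearing.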